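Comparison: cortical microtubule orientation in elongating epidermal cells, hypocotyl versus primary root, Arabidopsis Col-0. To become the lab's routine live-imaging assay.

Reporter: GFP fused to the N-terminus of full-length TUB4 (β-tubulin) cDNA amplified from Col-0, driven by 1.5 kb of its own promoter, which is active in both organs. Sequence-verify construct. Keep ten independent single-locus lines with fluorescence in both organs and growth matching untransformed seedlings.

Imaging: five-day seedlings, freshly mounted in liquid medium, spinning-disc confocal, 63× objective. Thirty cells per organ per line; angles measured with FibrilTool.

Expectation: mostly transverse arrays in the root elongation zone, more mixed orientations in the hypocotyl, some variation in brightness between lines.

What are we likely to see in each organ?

The construct is sequence-verified, the promoter is active in both organs, and ten independent lines with normal growth guard against insertion effects and serious disruption of microtubules. Fresh mounting limits the time for handling to reorient the arrays. The biological expectation is also reasonable, since rapidly elongating root cells should have transverse arrays, while hypocotyl arrays vary with growth rate and illumination.

The camera, however, records GFP whether or not the tubulin carrying it has polymerised. Microtubules become visible only when enough fusion protein enters them to stand out against the soluble pool. Selecting for fluorescence in both organs does not establish this. Neither does normal growth, because endogenous tubulin can build a perfectly good array while the fusion remains in the cytoplasm.

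Could incorporation differ between organs? Tagged TUB4 must fold, pair with α-tubulin and compete with native β-tubulins, whose abundance and mixture vary among tissues. The tag also displaces the N-terminal residues through which β-tubulin synthesis can be adjusted to the free pool, so the native promoter does not guarantee a balanced supply. The optics differ too. In a highly vacuolated hypocotyl cell, soluble GFP occupies a thin layer, whereas younger root cells have more cytoplasm, whose out-of-focus light a spinning disc rejects imperfectly. Modest incorporation could therefore give usable fibres in the hypocotyl and only haze in the root. All ten lines make the same protein, so they could share this failure.

That would undermine the comparison, because FibrilTool returns an angle even when the only structures are cell edges or cytoplasmic strands. A well-ordered but poorly labelled root array could be scored as weakly aligned or longitudinal.

I would expect discernible arrays of mixed orientation in the hypocotyl. In the root, there is a substantial risk of diffuse fluorescence with few measurable microtubules, even though transverse arrays are present. I recommend imaging elongating root cells at 63× in the first transformants, before establishing ten lines, and making resolved cortical filaments in both organs the selection criterion. If the roots show only haze, the reporter should be replaced before this becomes the routine assay.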